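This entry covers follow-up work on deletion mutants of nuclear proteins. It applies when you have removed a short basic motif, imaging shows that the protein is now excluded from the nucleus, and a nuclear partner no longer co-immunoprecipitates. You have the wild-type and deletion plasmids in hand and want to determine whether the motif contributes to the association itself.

1. Do not infer an import-only role from rescue by an added nuclear localization signal (NLS). Even a remote one might replace the motif in binding.
2. Locate position three of the native four-residue monopartite core, because importin tolerates changes there best.
3. Substitute alanine and, separately, a milder residue. Omit extra signals, which could mask a defect.
4. Confirm nuclear localization, since failed import would confound the result.
5. Compare co-immunoprecipitation with wild type and the deletion. Loss implicates the motif beyond import. Retention is inconclusive, because the untouched basic residues could do both jobs.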